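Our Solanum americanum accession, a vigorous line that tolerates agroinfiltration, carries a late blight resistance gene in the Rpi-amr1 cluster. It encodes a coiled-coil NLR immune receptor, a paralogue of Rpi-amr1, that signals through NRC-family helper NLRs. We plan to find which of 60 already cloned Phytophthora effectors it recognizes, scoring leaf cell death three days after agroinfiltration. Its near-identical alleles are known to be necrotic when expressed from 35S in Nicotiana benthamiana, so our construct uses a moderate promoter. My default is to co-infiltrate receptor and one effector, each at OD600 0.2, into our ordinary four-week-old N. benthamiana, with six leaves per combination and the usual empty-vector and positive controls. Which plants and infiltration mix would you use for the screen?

The screen requires receptor plus effector to give visibly more cell death than receptor plus empty vector. Helper availability is unlikely to limit this, since N. benthamiana has its own NRC proteins, and a combined OD600 of 0.4 is a modest bacterial load.

The harder requirement is a quiet receptor-only background. Near-identical alleles kill N. benthamiana tissue when expressed from 35S. A moderate promoter should lower expression, but nothing stated shows that it falls below the threshold for necrosis, especially when each cell can receive several T-DNA copies. The necrosis could also reflect a mismatch with a protein of the foreign host. If it persists, all 60 combinations could resemble the negative control, which would reveal the problem without rescuing the screen. Further dilution might weaken true responses too. NRC-knockout plants would lose both responses, and adding a helper back would be expected to restore both.

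The S. americanum accession differs in just this respect. It carries the receptor under its own promoter, alongside its own helpers, and its vigour indicates that the receptor is not appreciably autoactive there. It also tolerates agroinfiltration, so only the effector needs delivering.

The cost is that other receptors in the accession may recognize some effectors, and some effectors may be toxic by themselves. Cell death would therefore identify candidates without assigning them to this gene. However, a shortlist can be resolved afterwards, whereas uniform necrosis would leave nothing to pursue.

The screen should therefore use the S. americanum accession, infiltrated with each effector alone at OD600 0.2 and no receptor construct, keeping the six leaves, the empty-vector and positive controls, and scoring at three days. Any hit should be assigned to this receptor only after silencing or knocking out the gene is shown to remove the response.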